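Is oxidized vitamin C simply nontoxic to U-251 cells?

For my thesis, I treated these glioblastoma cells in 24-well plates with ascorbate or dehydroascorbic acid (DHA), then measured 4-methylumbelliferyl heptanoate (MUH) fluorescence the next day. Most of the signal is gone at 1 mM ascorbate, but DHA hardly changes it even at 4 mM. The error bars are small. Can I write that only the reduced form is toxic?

Best answer: For now, write that MUH detected no change but may miss DHA's effect. It measures esterase activity, which can stay level even when biomass is roughly halved. Evidence comes from only a few lines, so test yours. At 24 and 48 hours, read MUH, fix the same wells, and stain protein with sulforhodamine B. Count parallel wells too. Subtract blanks and compare percentages of untreated control at every dose. If staining and counts drop, conclude that DHA is active, though weaker than ascorbate. Claiming that it kills also requires a dead-cell stain.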